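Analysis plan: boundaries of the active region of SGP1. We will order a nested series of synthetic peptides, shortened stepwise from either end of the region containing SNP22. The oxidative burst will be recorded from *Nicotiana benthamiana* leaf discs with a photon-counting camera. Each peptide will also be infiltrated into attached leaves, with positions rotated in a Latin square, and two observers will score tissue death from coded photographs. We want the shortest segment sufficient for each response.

The usual analysis calls a segment too short to kill whenever its patch stays green, which confuses length with format. Free SNP22 triggers a burst without obvious death, yet the same residues visibly kill when fused to His-tagged maltose-binding protein (His-MBP).

We will therefore infiltrate burst-positive peptides at 1, 10 and 50 µM, with full-length SGP1 and a solvent-matched inactive peptide on the same leaves. Any that still fail to kill will be purified as His-MBP fusions of exactly those residues and infiltrated at 1 µM beside identically purified carrier. Each minimum length will be reported with its format and readout.

Is a fusion certain to reveal killing? No. Some homologous segments fail even as fusions, and support for the approach is limited to death judged by eye in the SGP1 family.

Where neither format kills, we will verify the insert and try a longer segment. Where only the fusion kills and the carrier patch stays healthy, we will set the death boundaries with fusions and the burst boundaries with peptides.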